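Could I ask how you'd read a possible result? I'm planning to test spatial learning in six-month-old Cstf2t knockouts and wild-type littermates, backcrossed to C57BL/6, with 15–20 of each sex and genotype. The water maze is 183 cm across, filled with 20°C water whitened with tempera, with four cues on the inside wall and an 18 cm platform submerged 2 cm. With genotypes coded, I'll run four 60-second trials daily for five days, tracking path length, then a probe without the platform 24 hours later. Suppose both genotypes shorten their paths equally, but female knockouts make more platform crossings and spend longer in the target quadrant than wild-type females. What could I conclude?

The maze works because a mouse can't see the platform and has to locate it relative to the cues. Shortening paths show that it is learning the task, and the probe shows whether it remembers the place. Quadrant time reflects a preference for the right area, while crossings reflect how precisely it searches.

Since that all depends on seeing the cues, I'd ask whether eyesight could explain your difference. The knockouts are doing better, so the wild-type females would have to see worse, and by enough to spoil the probe while leaving five days of learning unaffected. That seems unlikely. They're littermates on C57BL/6, a pigmented strain that normally sees well enough for this task at six months, and stray background alleles should be shared unless linked to the locus. Both groups also use the same cues in training and in the probe, so a substantial visual deficit should already have shown up as longer paths. I wouldn't put this result down to vision.

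Equal improvement in path length suggests that both genotypes acquire the task similarly, and that measure is fairly insensitive to swimming speed. The separation appears a day later, on two measures that agree, with the genotypes coded and a reasonable number of animals. I'd compare quadrant time with the 25% chance level, use each mouse as the unit of analysis, and test the sex-by-genotype interaction before calling the effect specific to females.

You could conclude that female Cstf2t knockouts learn the maze at a normal rate and show better spatial memory at the 24-hour probe than their wild-type female littermates.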